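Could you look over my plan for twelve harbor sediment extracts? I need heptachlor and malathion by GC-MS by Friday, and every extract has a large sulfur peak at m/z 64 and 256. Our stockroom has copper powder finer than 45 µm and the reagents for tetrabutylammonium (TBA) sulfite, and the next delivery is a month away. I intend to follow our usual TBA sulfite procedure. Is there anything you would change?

Your copper is finer than 45 µm, and that settles the choice. Fine powder is the material behind the warning in EPA Method 3660B that copper can degrade heptachlor, malathion, ethion and diazinon.

That warning misleads people when they extend it to coarse, 10–40 mesh granules that have been acid-activated and thoroughly rinsed. With those, you could expect roughly 85–90% recovery from solvent, even after a night in the refrigerator, and a cleanup at least as gentle overall as TBA sulfite. That expectation rests on limited evidence and does not extend to your powder, so go ahead as planned.

1. Run your TBA sulfite procedure on the samples, a blank and triplicate spiked portions of one extract.
2. Add the internal standard after cleanup, and normalize all responses to it.
3. Subtract the native contribution, then calculate recovery as 100 times the treated spike response divided by the untreated spike response. Check each pesticide separately, because TBA sulfite also recovers some compounds poorly.
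4. Confirm that the sulfur peak has disappeared before reporting.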